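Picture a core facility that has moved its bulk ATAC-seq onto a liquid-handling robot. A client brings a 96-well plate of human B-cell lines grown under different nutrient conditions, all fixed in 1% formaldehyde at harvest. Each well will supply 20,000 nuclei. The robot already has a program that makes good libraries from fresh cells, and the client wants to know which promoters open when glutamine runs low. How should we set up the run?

The setting to look at is the heating block. That program tagments at 37 °C, which is right for native nuclei, since extra heat weakens their promoter signal. Fixation turns this relationship around. In crosslinked nuclei, you can expect about one and a half times the transcription start site enrichment at 55 °C.

So program 30 minutes at 55 °C, with the shaker off. Afterwards, reverse the crosslinks with SDS and proteinase K for 15 hours at 65 °C, and purify.

What does the heat cost you? You give up a little enhancer coverage, and you sequence more mitochondrial DNA, which may take half your reads. A client studying enhancers on a tight budget could reasonably stay at 37 °C.

Now, the evidence across cell types is thin, so run spare wells at both temperatures first. Divide the peak aggregate coverage at start sites by the coverage 2 kb away, and read that alongside the mitochondrial share and the fraction of nuclear reads in peaks. Then give every well in the project the same temperature.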